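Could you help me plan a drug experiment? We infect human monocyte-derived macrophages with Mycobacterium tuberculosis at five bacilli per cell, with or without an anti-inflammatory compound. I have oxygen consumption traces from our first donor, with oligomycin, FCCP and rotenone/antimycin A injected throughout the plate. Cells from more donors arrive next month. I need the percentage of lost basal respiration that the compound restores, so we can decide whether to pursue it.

Change the plate layout before using more donors. In heavily infected cells, FCCP followed by rotenone/antimycin A can raise the final rate, sometimes beyond baseline. Subtracting it exaggerates the respiration lost to infection, and a compound that merely dampens that rise would appear to rescue mitochondria.

1. Include uninfected and infected cells, each with and without compound. Divide every group into two sets of at least six wells on one plate.
2. Give one set your current injections. Give the other oligomycin, vehicle and rotenone/antimycin A at matching times.
3. Normalize the rates. For each donor and group, average the minima after rotenone/antimycin A in the wells spared FCCP. Never share this background between groups.
4. Subtract it from that group's last baseline rate to obtain basal respiration.
5. Calculate percent restored as 100 × (treated infected − untreated infected)/(untreated uninfected − untreated infected), provided infection still causes a clear loss.

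This artifact has not been widely examined, so compare the final rates of your two sets. If they agree in every group, the ordinary calculation will do. Otherwise, repeat the first donor too.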